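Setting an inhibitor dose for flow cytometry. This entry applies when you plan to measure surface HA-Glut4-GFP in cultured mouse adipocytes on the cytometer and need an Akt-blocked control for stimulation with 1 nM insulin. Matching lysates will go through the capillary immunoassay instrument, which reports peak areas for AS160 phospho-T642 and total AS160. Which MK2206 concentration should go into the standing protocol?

The peak area reports substrate phosphorylation, whereas your control must stop Glut4 movement. In these cells, MK2206 can abolish translocation with phospho-T642 still present, so flattening the peak can mean overdosing.

1. Serum-starve for 2 hours to lower basal signaling. Apply vehicle or 0.01, 0.03, 0.1, 0.3, 1 and 3 µM drug for 60 minutes to bracket the effective dose.
2. Incubate for 30 minutes with or without insulin, so that each response has a baseline.
3. Fix and stain HA without permeabilizing, so that only surface reporter is labeled. Calculate background-corrected HA/GFP to allow for expression differences.
4. Measure phospho-T642 over total AS160 within the linear range. Subtract basal values and compare the fraction of each insulin response left, because their agreement varies between labs.
5. Identify the lowest dose giving basal translocation. To call the block Akt-specific, confirm that resistant Akt2-W80A reverses it and changes nothing without drug. Do not assume resistance above 1 µM.
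6. Enter that dose in the protocol, even if a peak remains.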